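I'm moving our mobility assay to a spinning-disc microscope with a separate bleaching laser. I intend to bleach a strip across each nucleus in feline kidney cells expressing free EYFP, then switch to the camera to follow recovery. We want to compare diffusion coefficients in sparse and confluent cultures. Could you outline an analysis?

Build it around a simulation of your strip. Include the laser's duration, the switching delay and each culture's nuclear outlines. Molecules move throughout the bleach on any instrument, and an instant-bleach formula misses that. Its single D can also fall when just a few percent of molecules are slow, so it cannot tell you whether confluence slows the majority.

Some groups see a slow pool in nuclei and others see none, so test both densities yourself:

1. Run purified EYFP in viscous solution, and correct the acquisition or model until it fits.
2. Fit the nuclei with one simulated component, looking for early or late deviations that return in independent cultures.
3. If they return, try two components, initially 96% at 50 µm²/s and 4% at 1 µm²/s.

An improved fit won't identify the cause, because obstruction by chromatin could produce the same shape. If the second component clears the deviations, compare fast D and slow fraction individually between densities. If one component already fits, report its D.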